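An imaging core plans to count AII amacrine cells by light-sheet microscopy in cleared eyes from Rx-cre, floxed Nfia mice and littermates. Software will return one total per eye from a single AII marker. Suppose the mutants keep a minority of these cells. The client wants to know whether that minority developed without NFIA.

**Can the totals answer this?** No. Rx-cre can abolish NFIA over large nasal areas while leaving positive cells elsewhere, and the AII cells remaining there still make it.

**What should the core add?** It should mark the nasal side and co-stain for NFIA, scoring each survivor. A central dorsoventral virtual slice would miss nasal retina.

**What if deletion proves fullest nasally?** Try counting nasal volumes, chosen by protein loss, against equivalent control locations, although this may not outperform totals. Exclude every NFIA-positive cell from claims of development without the protein.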